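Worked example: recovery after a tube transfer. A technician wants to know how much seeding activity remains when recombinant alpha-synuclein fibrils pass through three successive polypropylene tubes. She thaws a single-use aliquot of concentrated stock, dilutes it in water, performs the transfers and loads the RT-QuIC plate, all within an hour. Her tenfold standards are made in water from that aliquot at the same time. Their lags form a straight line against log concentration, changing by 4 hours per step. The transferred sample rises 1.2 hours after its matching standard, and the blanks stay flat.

Before converting a lag, compare the diluent and history of sample and standards. Fibrils snap-frozen after dilution in water can seed markedly sooner after one thaw, and sooner still after five, with the weakest dilutions moving most. Fibrils in cerebrospinal fluid (CSF) show no obvious freezing effect. However, CSF itself speeds or slows seeding depending on the laboratory, so it calls for spikes into several donors' fluid and permits only approximate comparisons between donors.

Here only the concentrate was ever frozen, and everything was diluted in water within the hour. The ordinary standard curve therefore applies.

Fit lag = a − b × log10(concentration), which gives b = 4 hours. Confirm that the sample falls within the range of the standards. A delay Δt then corresponds to a remaining fraction of 10^(−Δt/b), which here is 10^(−1.2/4), or about 0.5.

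The technician should report that roughly half the seeding activity was recovered, taking her uncertainty from replicate transfers. She needs no correction or additional handling controls.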